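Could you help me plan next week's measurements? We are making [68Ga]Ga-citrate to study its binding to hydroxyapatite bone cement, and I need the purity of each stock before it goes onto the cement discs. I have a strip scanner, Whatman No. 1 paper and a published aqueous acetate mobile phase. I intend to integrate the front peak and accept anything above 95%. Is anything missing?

The change that matters most is replacing the paper with iTLC-SG. In acetate on paper, some free gallium can stop near Rf 0.2 while the rest accompanies your product to 0.95. A poor stock could then pass with a convincing scan.

1. Make up 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Run generator eluate and product on separate iTLC-SG strips, spotting a few microlitres and developing for 8–10 cm. Expect Rf values near 0.1 and 0.9, respectively. The eluate must give a single peak, with nothing at the product position. Experience varies between laboratories, so run eluate on your paper as well.
3. Develop each stock identically and divide the scan between the control peaks, around Rf 0.5.
4. Correct for background and decay, then calculate purity as 100 × product counts / total counts.
5. Run a second iTLC-SG strip in acid-citrate-dextrose solution A. The percentage left at the origin is colloid. Your acetate strip already counts this as impurity, so do not deduct it again.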